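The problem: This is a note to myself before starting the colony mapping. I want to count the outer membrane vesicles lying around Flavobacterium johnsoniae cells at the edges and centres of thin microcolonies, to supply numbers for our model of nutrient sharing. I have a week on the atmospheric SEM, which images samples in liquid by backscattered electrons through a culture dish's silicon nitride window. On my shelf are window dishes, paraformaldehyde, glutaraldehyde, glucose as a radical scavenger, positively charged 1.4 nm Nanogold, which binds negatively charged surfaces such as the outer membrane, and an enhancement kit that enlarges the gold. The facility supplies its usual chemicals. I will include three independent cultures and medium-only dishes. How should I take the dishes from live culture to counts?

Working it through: The recorded number will be bright spots per area of window. For a vesicle to become a spot, it must stay in place, lie near the window, take up heavy metal and be distinguishable from its surroundings. Each step must work about equally at the edge and centre.

Depth could hide central vesicles, but thin colonies should lie mostly within the few micrometres this instrument can see. Drift and beam damage are reasonably covered by fixation and glucose. Neither changes the plan.

Labelling is harder to dismiss. The shelf suggests Nanogold followed by enhancement, but that reports accessible negative charge. Extracellular DNA, acidic polysaccharide and shed protein can also bind it, and F. johnsoniae is known to leave adhesin material behind as it glides. Enhancement could turn small clusters on that material into vesicle-sized spots. Meanwhile, central matrix could capture gold arriving from above before it reaches the window. Either effect could create a spatial gradient with no difference in vesicles. Medium-only dishes lack bacterial matrix, and independent cultures would reproduce the bias.

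Contrast should therefore come from the membrane itself. Osmium tetroxide is small, penetrates thin samples and preferentially stains lipid. It is absent from the shelf, but is a usual EM facility chemical, as are the reagents that amplify it. Some stained debris may remain, so the identity of the spots still needs testing.

The decision is to use osmium staining and leave out the gold. Grow the colonies on the windows, add paraformaldehyde and glutaraldehyde without draining, and rinse gently. Under the facility's hood procedures, apply reduced osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead aspartate, washing between steps. Image in glucose at fixed settings.

On the first day, stain cell-free culture supernatant settled on coated windows, with and without prior detergent treatment, to confirm that detergent-sensitive particles are visible and to set size limits. Then count matching round objects per cell-free area in paired edge and centre fields, subtract the medium background, and report vesicle-like particle densities with culture as the replicate.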